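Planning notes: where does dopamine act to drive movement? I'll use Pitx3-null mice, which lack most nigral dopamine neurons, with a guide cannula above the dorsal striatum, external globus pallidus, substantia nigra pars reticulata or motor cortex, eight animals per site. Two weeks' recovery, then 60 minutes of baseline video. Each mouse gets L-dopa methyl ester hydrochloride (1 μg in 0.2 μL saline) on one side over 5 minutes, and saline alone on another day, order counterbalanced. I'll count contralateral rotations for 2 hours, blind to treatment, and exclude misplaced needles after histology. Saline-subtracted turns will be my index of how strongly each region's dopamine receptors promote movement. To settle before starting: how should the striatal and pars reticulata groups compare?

L-dopa must be decarboxylated before it can stimulate dopamine receptors, so turning reflects local conversion as well as receptor action. Could the loss of dopamine neurons leave either site unable to convert it? Conversion would have to be very poor to hide a strong response. Both regions retain serotonergic terminals containing the decarboxylase, and the pars reticulata is especially richly supplied, so this is unlikely to decide the comparison. Spread between the two sites is also unlikely to matter, since 0.2 μL is a small volume and they lie millimetres apart.

The dorsal striatum in these mice is severely denervated, clears dopamine poorly and has supersensitive receptor signalling. Dopamine there both excites the direct pathway through D1 receptors and suppresses the indirect pathway through D2 receptors. In the pars reticulata, it mainly facilitates GABA release from striatonigral terminals, which depends on activity arriving from a striatum that remains depleted.

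The striatal group should therefore show robust contralateral turning, beginning within minutes to tens of minutes, while the pars reticulata group should show much less, probably close to saline. That would identify the striatum as the dominant site at this dose in this model, without excluding a modulatory nigral role.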